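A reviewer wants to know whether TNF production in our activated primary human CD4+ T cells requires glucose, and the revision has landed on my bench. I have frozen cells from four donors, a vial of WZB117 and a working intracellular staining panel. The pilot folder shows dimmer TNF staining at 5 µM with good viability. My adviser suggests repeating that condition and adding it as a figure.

What would that figure prove? Living cells can still have impaired respiration, and WZB117 can lower it from 1 µM, with full glycolytic blockade only around 100 µM. Those thresholds rest on little evidence and other labs' results are mixed, so I need my own measurements.

I will record baseline oxygen consumption and acidification in glutamine medium lacking glucose. Separate wells will get vehicle or 1, 5, 12.5, 25, 50 or 100 µM for 25 minutes. Any oxygen decline then cannot be due to lost glucose import. Next come glucose at 1 g/L and 2-deoxyglucose at 4.5 g/L.

For each dose, I will express both the acidification rise and the pre-glucose-to-baseline oxygen ratio relative to vehicle. The first must be small, while the second and viability stay within control scatter across donors, including under our stimulation conditions.

I doubt any dose will manage that, so I will prepare glucose withdrawal and add-back for the reviewer. I will also see whether a respiratory inhibitor, matched to the oxygen decline, dims TNF by itself.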